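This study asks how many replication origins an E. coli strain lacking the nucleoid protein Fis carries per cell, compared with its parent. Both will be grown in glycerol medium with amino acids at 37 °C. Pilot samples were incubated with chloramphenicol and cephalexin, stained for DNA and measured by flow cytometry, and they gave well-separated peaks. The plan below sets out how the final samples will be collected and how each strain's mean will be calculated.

All reported origin counts will come from cells treated with rifampicin plus cephalexin, replacing the pilot treatment. Chloramphenicol halts translation almost immediately, but it allows initiation to go on for longer than rifampicin does. Cells about to initiate can therefore double their origins after dosing. Those extra rounds finish, so neither tidy peaks nor longer incubation protects against overcounting.

**Sampling.** Exponential cultures will receive rifampicin (300 µg/ml) and cephalexin (36 µg/ml) simultaneously and be incubated for about four hours before fixation and staining. For each strain, we will first take successive samples to confirm that the histogram has stopped changing by then.

**Acceptance.** We will require discrete peaks. Doubtful samples will be tested by qPCR for an origin-to-terminus ratio approaching one. Passing shows that forks finished, but does not show that initiation stopped promptly.

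**Calculation.** Each culture's mean will be Σ n·f(n), where f(n) is the fraction of cells containing n chromosomes.

**Pilot data.** These will be labelled "chromosomes per cell after chloramphenicol runout". Provided division was blocked and replication finished, they are upper bounds on origin number and may be roughly a quarter too high. We will not pool them with rifampicin counts or apply a fixed correction.

**Local check.** Findings on the difference between the drugs vary among laboratories, and its size is poorly established across growth conditions. We will therefore divide one culture of each strain between rifampicin and chloramphenicol (200 µg/ml), both with cephalexin. We will estimate the excess from the ratio of the chloramphenicol mean to the rifampicin mean and look for cells displaced into higher peaks.

**Contingency.** Rifampicin is not proven to act instantly, and it can fail when DnaA is hyperactive or strongly overproduced. If initiation persists or peaks remain unresolved, we will instead report origin-to-terminus ratios from untreated cells, which describe replication without giving origins per cell.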